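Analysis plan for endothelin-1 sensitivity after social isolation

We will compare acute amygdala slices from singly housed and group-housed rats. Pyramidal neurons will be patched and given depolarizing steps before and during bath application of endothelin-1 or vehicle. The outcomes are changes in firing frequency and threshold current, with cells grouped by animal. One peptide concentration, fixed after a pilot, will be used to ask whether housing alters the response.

These slices contain contractile vessels, so nanomolar endothelin-1 could destabilize recordings and mimic inhibition. The working limit of roughly 200 pM rests on scant mouse evidence and needs checking in rats. We will pilot 50, 100 and 200 pM in fresh slices while imaging a nearby large vessel. Analysis will use the highest concentration that, in both groups, leaves vessels and tissue still and series resistance within 15% of baseline for 30 minutes. Complete silencing will prompt a lower-dose repeat and will not be scored as maximal neuronal sensitivity.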